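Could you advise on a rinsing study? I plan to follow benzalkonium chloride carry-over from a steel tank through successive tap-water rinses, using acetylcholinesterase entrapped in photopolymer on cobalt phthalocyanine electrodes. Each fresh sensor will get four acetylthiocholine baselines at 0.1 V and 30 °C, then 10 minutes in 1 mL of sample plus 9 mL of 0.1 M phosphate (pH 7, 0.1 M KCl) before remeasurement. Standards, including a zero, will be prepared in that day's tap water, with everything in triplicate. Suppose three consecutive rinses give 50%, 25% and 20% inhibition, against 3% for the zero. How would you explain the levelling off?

I picture a benzalkonium ion in the tank. If it is in the leftover liquid, the first rinse carries it away. If its charged head and greasy tail hold it to steel, a seal or a deposit, it leaves gradually, supplying a little to each later rinse.

Next it is diluted tenfold and has ten minutes to reach the enzyme. Could tap-water minerals be doing the inhibiting instead? They would need to give about 20%, but the zero contains the same water and gives 3%, which also covers ordinary drift. Effects on biocide availability are shared by the standards, and fresh sensors exclude accumulation between rinses.

I also wonder whether the response curve creates the flattening. For simple saturable inhibition, the blank-corrected readings imply relative concentrations of roughly 100, 30 and 23, so the tail remains. The actual standards should supply the final numbers.

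My explanation is rapid removal of free solution followed by slow release of surface-held benzalkonium chloride, probably enriched in longer chains. The third rinse still carries residue. I would convert the readings to concentrations, allow for the dilution, continue rinsing and swab the tank, since three points cannot establish a true plateau.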